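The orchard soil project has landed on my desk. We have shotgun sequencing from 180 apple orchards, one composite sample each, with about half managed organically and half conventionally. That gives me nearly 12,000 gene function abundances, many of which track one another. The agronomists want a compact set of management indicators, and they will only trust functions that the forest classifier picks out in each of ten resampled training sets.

Their rule gives every resample a veto, so I need rankings that barely move. I'll fit 20 forests per resample, take their mean Gini importance, and cut at the knee before finding the overlap. SHAP could predict management equally well yet leave no overlap. That pattern isn't universal, so I should check both scores' selection frequencies using identical soil resamples. I also need to keep each pruning round. Should management be obvious from a few functions, accuracy will stay high while other good indicators disappear, and an earlier list may serve us better.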